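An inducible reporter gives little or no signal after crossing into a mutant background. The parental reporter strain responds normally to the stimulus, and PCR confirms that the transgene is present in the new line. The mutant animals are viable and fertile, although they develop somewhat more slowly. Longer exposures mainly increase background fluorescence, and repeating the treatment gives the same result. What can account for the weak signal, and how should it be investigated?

The likeliest explanations are that the transgene has been silenced or that the mutation really impairs the response. PCR shows only that the DNA is present, and multicopy arrays can be silenced by a cross or by the mutant background. Also consider stage, since slower mutants are younger at the same age, and dosage, since ordinary PCR won't distinguish one transgenic chromosome from two.

Confirm homozygosity by scoring progeny, then treat stage-matched mutants, wild-type siblings from the cross and the parental strain together. Measure reporter mRNA and two or three endogenous targets by qPCR, with and without stimulus.

If endogenous targets induce but reporter mRNA doesn't, the problem is the transgene. Use an independent, preferably single-copy reporter, or remake the cross in the opposite direction. Dim wild-type siblings or a faded co-injection marker also point this way. If both transcripts induce, look for reporter protein by western blot, as translation or fluorophore maturation may be affected.

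If neither induces, the defect is probably biological. Run a dose and time course to separate a delayed response from an absent one, and try another inducer, since mutants may take up less of a compound. Then confirm with rescue or a second allele.

Cross the reporter back out as well. Recovery shows that it is intact, although silencing can persist for several generations.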